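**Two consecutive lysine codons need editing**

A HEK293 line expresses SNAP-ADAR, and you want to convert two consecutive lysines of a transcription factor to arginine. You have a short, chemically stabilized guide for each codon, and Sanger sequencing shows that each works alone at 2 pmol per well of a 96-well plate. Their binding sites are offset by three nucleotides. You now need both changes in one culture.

**Action:** Transfect both existing guides in one mix, at 2 pmol each. Staggering them or ordering a dual-site guide is probably wasted effort. These guides resist degradation, but they appear to leave the RNA soon after binding. The edit stays, and the shared stretch becomes free again.

**Check:** Evidence is limited, so also pair each guide with a non-overlapping, enzyme-recruiting guide at the same total dose. Sequester leftover guides with complementary DNA before reverse transcription, then compare G/(A+G) peak heights. Stagger or redesign only if editing drops specifically in the overlapping pair.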